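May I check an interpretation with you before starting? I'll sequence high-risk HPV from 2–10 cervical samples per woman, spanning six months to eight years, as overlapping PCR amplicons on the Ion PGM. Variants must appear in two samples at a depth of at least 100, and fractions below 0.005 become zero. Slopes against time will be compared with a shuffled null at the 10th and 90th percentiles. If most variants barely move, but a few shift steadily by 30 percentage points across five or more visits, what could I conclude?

Suppose I reported those shifts and they later proved false, despite good depth and a convincing shuffle test. I would look first at the molecules entering the PCR, because 100 reads can descend from only a few viral genomes. Low input could produce jumps of 30 points, but they would be erratic. Five independent values fall in strict rising or falling order only about once in 60 tries, and six about once in 360. With many noisy variants that could happen, but I would then expect plenty of large zigzags too, rather than a mostly quiet background.

Could the sequencing manufacture a trend? Ion PGM errors concentrate in homopolymers and can recur across samples, passing the two-sample filter. However, a recurring error should sit at a fairly constant level. It would need to grow with visit order, perhaps through runs processed chronologically, to mimic this pattern. That is unlikely for substitutions outside homopolymers, especially if overlapping amplicons agree. Read sampling at depth 100 contributes at most about five points of standard error, and zeroing fractions below 0.005 is negligible here.

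I also wonder about the percentile cutoffs, which will flag roughly 20% of variants with no time trend. That makes merely crossing them weak evidence, so I would rest the interpretation on the size and steadiness of these particular trajectories.

I would conclude that the sampled viral populations are largely stable, while a few variants most likely underwent real, sustained changes in frequency. I would confirm those few by fresh amplification from samples with adequate viral copy numbers, and check whether they move together, since linked variants may represent one lineage replacing another. The data would not by themselves establish selection or new mutation, because drift, expansion of an infected cell clone or changing proportions of coinfecting lineages could produce the same shifts.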